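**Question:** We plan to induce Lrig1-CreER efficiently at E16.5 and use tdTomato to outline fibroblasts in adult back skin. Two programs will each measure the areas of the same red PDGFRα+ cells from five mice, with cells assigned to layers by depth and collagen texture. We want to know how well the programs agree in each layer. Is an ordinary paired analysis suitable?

**Best answer:** This resembles experiments in which a label is trusted to pick out one population and quietly brings in others. With this driver, sparse induction mostly gives arrector pili and dermal papilla, whereas efficient induction extends to numerous sheath cells, reticular fibroblasts and a few Sca1+ cells in the adipocyte layer. Anyone equating red with upper dermal would misclassify them.

That error needs colour to be serving as evidence of identity, and yours supplies only an outline. Layers come from anatomy, so a red reticular cell is simply filed as reticular.

Go ahead with the paired analysis. For each cell, plot the difference between the two areas against their mean. Report the average difference and limits of agreement for each layer, allowing for clustering within mice.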